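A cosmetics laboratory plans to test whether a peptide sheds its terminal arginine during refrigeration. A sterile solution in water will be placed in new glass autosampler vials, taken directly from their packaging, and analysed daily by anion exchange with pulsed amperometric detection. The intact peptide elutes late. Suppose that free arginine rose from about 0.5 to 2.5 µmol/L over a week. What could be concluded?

Model answer: The product is recognised solely by its elution time, in a region where poorly retained substances crowd together. Species that coincide are reported as one, usually the one being sought. In plasma, an oligonucleotide drug's albumin-sized peak can remain when albumin is absent, possibly because other proteins of similar size carry it.

Here the peak might likewise appear without any peptide. Unwashed glass produces a signal at arginine's position, roughly 0.6 µmol/L initially and 2.5 after a refrigerated week. That could explain the entire rise, and a stable ingredient might be rejected.

Breakdown is therefore not established. Nor is it safe to assume that glass can only lower the result by adsorption. Store pure water in the same vials and inject it on the same schedule, since growth there cannot come from the peptide. Repeat the test in polypropylene, with its own stored water blanks. Only a rise above those blanks would support the release of arginine.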